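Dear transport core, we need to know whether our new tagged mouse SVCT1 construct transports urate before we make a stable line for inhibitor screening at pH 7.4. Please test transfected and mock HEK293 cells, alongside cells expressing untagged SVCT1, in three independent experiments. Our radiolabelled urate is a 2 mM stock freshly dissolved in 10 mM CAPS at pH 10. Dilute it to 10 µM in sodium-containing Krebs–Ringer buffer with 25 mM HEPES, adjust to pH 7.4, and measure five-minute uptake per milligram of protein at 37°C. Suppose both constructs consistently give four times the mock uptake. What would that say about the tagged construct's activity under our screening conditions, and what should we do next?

Going from 2 mM to 10 µM is a 200-fold dilution, so the cells will see 50 µM CAPS against 25 mM HEPES. That is a 500-fold excess of buffer, and the pH is adjusted afterwards anyway, so the alkaline stock cannot shift the assay away from screening conditions. Every well gets the same trace of CAPS, and I see no plausible way for it to create uptake that depends on transfection. Urate at 10 µM is far below its solubility limit, and a fresh stock has had little time to degrade in alkali.

Could saturation make the constructs look falsely alike? Urate should be a low-affinity substrate for SVCT1, so 10 µM is unlikely to fill the transporter. The cells occupy around a microlitre under hundreds of microlitres of buffer, which makes exhaustion of the label unlikely too. Five minutes might not be a perfect initial rate, but curvature would tend to shrink the difference from mock, and could not make an inactive construct look active.

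Endogenous transport, surface binding and residual extracellular label are all represented in the mock, while protein normalisation covers differences in cell number. Fourfold total uptake therefore means a construct-dependent component three times background, or 75% of the signal. Getting that in three independent experiments, with the untagged transporter agreeing, is persuasive.

Expression could differ between the constructs, so equal uptake per milligram doesn't establish equal turnover per molecule. The screen doesn't depend on that, though. It needs enough working tagged transporter at the surface in sodium buffer at pH 7.4, which is what this experiment measures.

I would conclude with good confidence that tagged SVCT1 transports urate under your screening conditions, giving cellular uptake comparable to the untagged protein. Run the test as written and, given that result, make the stable line with the tagged construct.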